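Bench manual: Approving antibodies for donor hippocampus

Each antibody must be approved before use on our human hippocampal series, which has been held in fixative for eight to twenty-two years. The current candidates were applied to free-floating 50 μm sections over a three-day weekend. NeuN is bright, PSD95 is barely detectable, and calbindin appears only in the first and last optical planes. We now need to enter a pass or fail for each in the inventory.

Failing PSD95 and calbindin today could shorten the approved list needlessly. In tissue this old, inadequate antibody delivery can look just like epitope loss. Reserve about eleven days to retest, without retrieval or clearing.

1. Leave spare sections in phosphate-buffered saline under the culture hood's ultraviolet lamp for 18–24 hours. Lower autofluorescence makes weak staining readable.
2. Open membranes with 0.3% Triton X-100 (30 minutes), then block by including 2% horse serum (two hours).
3. **Give adjacent sections one, two or three 72-hour rounds of primary, made fresh every time**, to replace antibody consumed and extend diffusion. Use 1:200–1:250 in blocker, agitated at 4 °C. Expect difficult antibodies to need two rounds, or three at 100 μm.
4. Rinse, then detect with secondary for two hours at room temperature, twice for 100 μm sections.
5. Compare depth profiles at matched settings, using the oldest donor and no-primary controls. A dim center suggests incomplete penetration. These round counts have mainly qualitative support, so record the lowest that gives uniform staining and correct morphology.
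6. Enter a fail only after three rounds, then seek another antibody to that target.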